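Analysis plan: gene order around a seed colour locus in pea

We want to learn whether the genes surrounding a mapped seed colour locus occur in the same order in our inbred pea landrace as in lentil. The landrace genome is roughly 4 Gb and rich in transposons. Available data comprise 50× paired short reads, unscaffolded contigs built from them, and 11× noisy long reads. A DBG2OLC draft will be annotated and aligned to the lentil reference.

Gene order can be read only where neighbouring genes share an assembled sequence, so the choice of input contigs comes first. DBG2OLC recognises overlapping long reads by the contigs they share. With the full set, collapsed transposons link distant regions and may fragment our interval.

1. We will locate the single-copy cluster of long contigs on a depth-versus-length plot.
2. We will discard contigs under about 300 bp or outside half to 1.5 times the cluster's depth, adjusting to its visible edges. Losing even two fifths of the bases is acceptable, since long reads can restore discarded sequence.
3. We will assemble reads of at least 1 kb with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`, call consensus with the retained contigs, and polish with short reads.
4. An otherwise identical unfiltered assembly will show whether N50, length and BUSCO recovery improved, as support for filtering is still narrow.
5. We will then compare gene order. Greater contiguity does not prove correct joins, so apparent rearrangements will require spanning reads.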